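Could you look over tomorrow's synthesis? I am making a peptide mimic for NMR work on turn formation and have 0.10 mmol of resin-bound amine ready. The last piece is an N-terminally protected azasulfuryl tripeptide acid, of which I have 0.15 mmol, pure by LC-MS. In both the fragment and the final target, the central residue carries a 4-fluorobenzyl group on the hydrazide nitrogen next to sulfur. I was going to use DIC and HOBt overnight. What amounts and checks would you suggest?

Your plan is suitable as it stands. These acids become troublesome when the hydrazide nitrogen next to sulfur bears hydrogen. They can then break during activation, leaving only their first residue on the support, and need a temporary Fmoc group at that position. Your fluorobenzyl group has replaced that hydrogen, so you can couple directly.

Swell the resin in DMF and add 0.125 mmol each of fragment, DIC and HOBt. That is 1.25 equivalents and leaves you a little acid in reserve. Shake for 18 hours at room temperature, then drain and rinse well.

Use a Kaiser test to see whether amine remains, and establish the product's identity by LC-MS of a small cleaved portion. Cap any leftover amine with acetic anhydride. You can then carry out your usual N-terminal deprotection, cleavage and purification.

Since the side chain you want is already in place, you have no alkylation to do afterward. For one NMR compound, this is the route I would choose.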